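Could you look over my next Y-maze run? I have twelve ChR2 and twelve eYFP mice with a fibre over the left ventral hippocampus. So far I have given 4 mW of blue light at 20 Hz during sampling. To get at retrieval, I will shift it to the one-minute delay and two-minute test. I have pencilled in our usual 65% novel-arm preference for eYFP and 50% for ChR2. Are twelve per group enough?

Possibly no number will be enough. Light during the delay and test can drop eYFP mice to chance too, even when sample-phase light leaves them unaffected. Pencil in 50–55% instead, which leaves little or no deficit to detect.

The evidence is thin, so first run tethered, opsin-free mice on your exact new schedule, alongside unlit and sample-lit groups. Continue only if that schedule gives preference clearly above 50%. Its mean and standard deviation then give about 16 × SD²/(mean − 50)² mice per group to detect complete abolition. If preference stays near chance, switch tasks.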